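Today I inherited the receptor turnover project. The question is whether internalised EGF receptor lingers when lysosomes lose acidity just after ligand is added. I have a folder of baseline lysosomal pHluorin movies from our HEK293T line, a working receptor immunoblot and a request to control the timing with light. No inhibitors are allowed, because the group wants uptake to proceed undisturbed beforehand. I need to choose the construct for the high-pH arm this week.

Most people would reach for lysosomal ChR2 as a proton leak. That would push my experiment the wrong way, because ChR2 acidifies lysosomes unless V-ATPase is inhibited. I would be blotting cells with extra acidity and labelling them as having less.

I will put the chloride pump NpHR3.0 on the lysosomes and activate it with 594 nm light. Before collecting lysates, I need to see pHluorin, imaged faintly at 488 nm, climb within about three minutes while tag-and-reporter controls hold steady. How long the shift persists is unknown, so I will also check at harvest.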